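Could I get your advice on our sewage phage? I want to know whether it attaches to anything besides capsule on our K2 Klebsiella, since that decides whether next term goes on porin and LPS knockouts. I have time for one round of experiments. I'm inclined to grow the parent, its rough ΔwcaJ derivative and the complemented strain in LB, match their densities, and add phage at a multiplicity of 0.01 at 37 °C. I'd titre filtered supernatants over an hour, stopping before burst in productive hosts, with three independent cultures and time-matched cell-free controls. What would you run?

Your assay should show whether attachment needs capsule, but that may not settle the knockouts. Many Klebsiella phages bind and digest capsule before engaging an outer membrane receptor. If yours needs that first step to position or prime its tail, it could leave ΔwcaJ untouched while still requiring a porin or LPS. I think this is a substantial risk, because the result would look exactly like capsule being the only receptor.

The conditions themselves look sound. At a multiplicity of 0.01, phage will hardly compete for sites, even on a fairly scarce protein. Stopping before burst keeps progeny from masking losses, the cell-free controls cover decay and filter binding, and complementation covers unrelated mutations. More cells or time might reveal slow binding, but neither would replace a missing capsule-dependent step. A flat curve would therefore be ambiguous, but would binding be any clearer? That depends on the mutant having no capsular material, and roughness shows only that the bulk has gone. The pathway would not predict this, but limited experimental evidence in K2 suggests that rough mutants, even ΔwcaJ, can keep large polysaccharide and slowly adsorb much of the phage. That polymer is only the suspected cause, and results differ between labs, so check your own strain.

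I would run your series with a second, different capsule mutant, including samples at 10 and 60 minutes, and compare polysaccharide from equal cell numbers on an alcian blue gel. If binding occurs only where large polymer remains, leftover capsule is the leading candidate and the knockouts should wait. If it persists without detectable polymer, give them next term. If neither mutant binds, record attachment as capsule-dependent, with a later receptor still possible.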